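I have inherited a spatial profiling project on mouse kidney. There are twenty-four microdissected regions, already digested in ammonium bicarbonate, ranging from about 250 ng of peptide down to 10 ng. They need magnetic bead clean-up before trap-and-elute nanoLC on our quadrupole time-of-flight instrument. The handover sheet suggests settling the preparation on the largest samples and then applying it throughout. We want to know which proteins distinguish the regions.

A rushed comparison could mistake preparation losses for regional biology. An SDS carrier would be especially misleading, because tolerance falls with input: 5% clears at 250 ng, yet 1% removes roughly three quarters of identifications at 10 ng. Using nothing also loses peptides.

I'll instead bring each digest to 0.01–0.1% polyethylene glycol before adding beads, using equal parts PEG 200, 400, 600, 3000, 4000 and 8000. With a trap, this can outweigh clean-up losses. Evidence beyond plant digests is lacking, so I'll check it at 10 ng against unprocessed clean digest.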